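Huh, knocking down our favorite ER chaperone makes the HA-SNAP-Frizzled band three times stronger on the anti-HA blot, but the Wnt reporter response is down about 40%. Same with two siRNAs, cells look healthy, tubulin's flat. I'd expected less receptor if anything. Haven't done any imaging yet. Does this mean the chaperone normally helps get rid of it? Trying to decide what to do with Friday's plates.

Not necessarily. My bet is that immature Frizzled is accumulating in the ER, leaving less at the surface. Total receptor may not even be up: anti-HA can miss a similarly tagged receptor's mature, glycosylated form, so stalled maturation alone could strengthen your band. Yours may be unaffected, so blot leftover lysate with anti-SNAP today and sum the mature and immature bands. Digest some with Endo H, alongside PNGase F, to assign them.

Use Friday's plates to label live control and knockdown cells with an impermeant SNAP dye (about 1 µM, 30 minutes, on ice), then compare in-gel fluorescence with the anti-SNAP total. Less surface label and more Endo H-sensitive receptor would support retention.

If surface receptor holds up, check LRP6 maturation, since it also depends on ER chaperones. Your chaperone could help with folding, disposal or both. To test disposal, follow up with a SNAP pulse-chase using permeant dye. A higher total with unchanged decay would point to increased synthesis, so check transgene mRNA.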